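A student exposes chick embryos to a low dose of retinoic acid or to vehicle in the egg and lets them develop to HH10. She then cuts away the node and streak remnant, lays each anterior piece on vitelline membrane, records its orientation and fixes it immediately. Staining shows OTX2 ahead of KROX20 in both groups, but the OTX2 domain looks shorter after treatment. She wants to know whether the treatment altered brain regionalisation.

**1. When can removing the node and streak make marker positions misleading?**

It can do so when an early explant goes on developing with an open midline slot and loose confinement. The neural plate halves collide and protrude backwards, often leaving OTX2 behind KROX20 by movement alone. Such cultures need the edges pushed together and a close barrier burned around the whole explant.

**2. Does this student need those precautions?**

She does not, because she fixed the pieces immediately after cutting. Each brain formed in an intact embryo, and no growth or folding followed the dissection. She can take the stained positions at face value.

**3. How should she answer her question?**

She should code the specimens, match them by somite number and measure OTX2 domain length using the same staining threshold throughout. Dividing by total brain length helps distinguish a regional change from a smaller head. With each embryo as one replicate, she should report the difference between groups and its confidence interval. A consistent relative shortening would support altered regionalisation with normal order preserved.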